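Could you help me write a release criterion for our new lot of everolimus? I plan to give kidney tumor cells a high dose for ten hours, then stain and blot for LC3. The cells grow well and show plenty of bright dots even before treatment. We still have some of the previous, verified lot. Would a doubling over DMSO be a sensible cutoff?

Hold off on that cutoff. Your dotted baseline suggests high autophagic flux, where active inhibitor can lower LC3 by accelerating autophagosome clearance. Evidence for this is narrow, so first establish the direction with your verified lot at your dose and time. Run DMSO, drug, 40 µM chloroquine and both together, taking limits from drug-to-DMSO ratios in at least three independent runs. If that lot lowers puncta and LC3-II, require a matching fall from the new one. Chloroquine must prevent the fall, and drug alone must abolish phospho-S6.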